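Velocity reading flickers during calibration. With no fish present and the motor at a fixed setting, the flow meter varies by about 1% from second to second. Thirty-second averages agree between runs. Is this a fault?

No, that is normal. Flowing water always carries small eddies, and a flicker of about 1% reflects those plus a little meter noise. Your thirty-second averages agree, which shows that the mean speed is stable, and that is what the calibration needs.

Carry on using those averages at six to eight motor settings spanning your test range. Let the flow settle after each change, and keep the probe clamped in the same position, facing straight into the flow. Then fit velocity against motor setting. Make a note of today's fluctuation as a baseline, because a clear increase later can reveal trapped air or debris in the flow straightener.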